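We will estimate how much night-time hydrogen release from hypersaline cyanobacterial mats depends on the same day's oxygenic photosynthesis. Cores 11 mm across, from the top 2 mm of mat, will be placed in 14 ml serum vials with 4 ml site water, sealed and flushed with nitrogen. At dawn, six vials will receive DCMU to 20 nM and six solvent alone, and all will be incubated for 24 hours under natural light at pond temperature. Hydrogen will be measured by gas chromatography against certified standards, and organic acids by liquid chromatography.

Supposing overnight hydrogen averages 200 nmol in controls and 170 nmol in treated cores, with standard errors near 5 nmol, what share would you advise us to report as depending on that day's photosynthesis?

Let's start with the subtraction. We lose 30 nmol out of 200, or 15%, with a standard error of roughly 3.5 percentage points. That equals the share depending on the day's photosynthesis only if DCMU actually shut down photosystem II throughout the core.

So we look at the dose. Around 20 nM is, at best, in the range for partial inhibition of dilute cells or isolated membranes. Full inhibition in mats normally takes about 10 to 20 µM, some 500 to 1,000 times more. We can also count molecules: 4 ml at 20 nM gives us just 80 pmol. Our core covers about a square centimetre and might hold, roughly, tens of nanomoles of chlorophyll. At several hundred chlorophylls per photosystem II, we have about as many binding sites as inhibitor molecules, before any DCMU sorbs to the mat matrix or stopper. Much of the photosynthesis will probably continue.

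Now we follow the carbon. Treated cores still make glycogen by day and ferment it to hydrogen and organic acids at night. Older reserves could also sustain hydrogen release under a true block, but we cannot separate that from failed inhibition here. Even complete dependence on that day's photosynthesis could give 170 nmol if we only trimmed carbon fixation slightly. The organic acids won't settle it, because they come from the same reserves.

We therefore shouldn't report a share from these numbers. We can say that 20 nM DCMU lowered overnight hydrogen by about 15%, and that the true dependence is probably larger, perhaps much larger. To measure it, we repeat at about 20 µM with matched solvent, adding it before first light so it can penetrate. We confirm with an oxygen microsensor that gross photosynthesis has stopped through the full 2 mm, and sample hydrogen at dusk and dawn to isolate night-time release.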